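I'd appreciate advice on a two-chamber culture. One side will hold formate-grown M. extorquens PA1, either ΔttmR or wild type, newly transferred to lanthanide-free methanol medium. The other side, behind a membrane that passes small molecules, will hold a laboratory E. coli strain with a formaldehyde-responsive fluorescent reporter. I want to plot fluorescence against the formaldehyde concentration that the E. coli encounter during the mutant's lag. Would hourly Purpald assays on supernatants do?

Yes, supernatants are the right samples. They become misleading when someone uses them to infer what is inside the producer, because freshly switched ΔttmR can raise the external level severalfold while its own pool and viability remain normal. Your horizontal axis is the exposure of the neighboring cells, and that is the concentration in the liquid around them. Lysing the Methylobacterium would add nothing to that plot.

Take each sample from the reporter chamber, since the two sides may need time to equilibrate, and read fluorescence at the same moment. Spin out the cells and mix 50 µL of supernatant with 50 µL of 34 mM Purpald. After 20 minutes, add 33 mM periodate and read at 550 nm against standards prepared in your medium and handled in the same way.

Keep the formate precultures and lanthanide-free medium consistent between runs, because lanthanum or prior acclimation to methanol removes the mutant's clear excess release. Then go ahead with hourly sampling and plot fluorescence against the supernatant values.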